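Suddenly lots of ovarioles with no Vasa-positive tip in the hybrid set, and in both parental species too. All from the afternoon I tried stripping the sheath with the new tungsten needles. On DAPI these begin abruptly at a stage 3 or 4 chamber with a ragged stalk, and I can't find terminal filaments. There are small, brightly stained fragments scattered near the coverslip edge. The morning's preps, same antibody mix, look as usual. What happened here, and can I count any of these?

You almost certainly tore the tips off while stripping the sheath. The ragged stalks mark the breaks, and the bright fragments are probably your missing germaria and youngest chambers. An ovariole that had really lost its germline would normally keep its terminal filament, and seeing the same thing in both parents on one afternoon points to handling. To confirm, check a few fragments for a stack of flat terminal filament nuclei beside Vasa-positive cells.

Don't score these ovarioles for germline presence or stem cell number. Record them as damaged, and leave the whole afternoon out of that comparison, since thin hybrid ovarioles may break at a different rate and bias even the intact ones. You can still score the remaining chambers for things like nurse cell number, but loose tips can't be matched back to their ovarioles. Use the morning's preps and dissect replacements.

Next time, leave the sheath on, as Vasa staining generally works well through it. Open the ovary slightly, fix and stain it whole, then separate the ovarioles in mountant, working from the posterior and keeping the needles clear of the tips. If you do need the sheath off, practise on spare parental females and check the needles for hooks. From here on, require a visible terminal filament before calling any tip Vasa-negative.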